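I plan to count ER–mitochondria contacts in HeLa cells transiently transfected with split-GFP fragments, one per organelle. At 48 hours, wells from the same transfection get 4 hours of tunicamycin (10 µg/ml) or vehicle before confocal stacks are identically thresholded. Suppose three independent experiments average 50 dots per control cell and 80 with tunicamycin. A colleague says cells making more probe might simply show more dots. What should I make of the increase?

A split-GFP dot appears where the ER and mitochondrial membranes come close enough for the fragments to assemble, and where enough molecules mature to cross your threshold. Probe abundance can therefore affect the count, since a strongly expressing cell may reveal faint sites that go undetected in a weak one. Transient transfection produces plenty of that variation between cells.

For it to explain your result, though, the tunicamycin cells would need systematically more probe than the controls. Both sets of wells come from the same transfection and have the same 48 hours of expression before treatment, so they begin with the same spread of probe levels. Any difference would have to arise in the last four hours, which is short compared with the two days over which the protein has accumulated. Tunicamycin also pushes the wrong way for your colleague's explanation. It blocks N-linked glycosylation and causes ER stress, which activates PERK and dampens general translation. Treated cells should contain about as much probe as controls, or slightly less. Differences in expression will thus add scatter within each group, but they offer no plausible route to 60% more dots in the treated one.

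Provided that the rise appears consistently across your three experiments, read it as an increase in ER–mitochondria contacts within the probe's reach. Four hours allows time for newly assembled GFP to mature, and closer association of the two organelles fits the early response to ER stress, when calcium transfer to mitochondria helps support ATP production.

Report the change as 50 to 80 dots per cell, or 1.6-fold, and show the paired control and treated means for each experiment, using the three experiments as your replicates for statistics.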